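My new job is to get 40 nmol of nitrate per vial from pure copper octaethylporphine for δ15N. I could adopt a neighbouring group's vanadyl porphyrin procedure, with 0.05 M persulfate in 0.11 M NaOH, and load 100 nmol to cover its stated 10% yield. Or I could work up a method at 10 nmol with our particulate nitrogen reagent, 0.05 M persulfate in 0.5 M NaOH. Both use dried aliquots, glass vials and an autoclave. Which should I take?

The first route accepts a low yield as the price of a difficult material. But if the limit lies in the reagent, adding more material leaves that limit untouched. I should be particularly wary when the reaction eats into the conditions it starts with.

This one does, since the decomposing persulfate will neutralize around 0.1 M hydroxide, almost all that the neighbours put in. I could spend ten times the pigment and still have a partial oxidation, whose nitrate need not have the δ15N of the whole sample.

For vanadyl octaethylporphine, the 0.5 M NaOH reagent gives nearly complete conversion of the dry solid with no UV step. Its low yields elsewhere probably come down to base, and not to its refusal to dissolve. Whether the copper complex behaves as well is only a suspicion, so I have to test it.

I'll take the second route, with 1.35 g of recrystallized potassium persulfate and 2.0 g of NaOH per 100 mL, 1 mL per vial, and 55 minutes at 120°C. I'll run 10 nmol splits with and without six hours of UV in dichloromethane before drying, each with matching blanks. Full conversion should give 40 nmol net. Samples that matter will get the UV until the splits agree in yield and δ15N.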